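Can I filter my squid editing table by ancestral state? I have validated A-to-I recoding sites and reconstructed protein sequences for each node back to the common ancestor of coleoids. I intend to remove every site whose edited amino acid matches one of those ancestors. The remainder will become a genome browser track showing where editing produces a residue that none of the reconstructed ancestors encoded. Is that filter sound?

Best answer: A hasty write-up might label the removed sites compensatory and the retained ones adaptive, and neither label would follow. An ancestral match establishes only that G was once tolerated. That matters when you are asking whether editability improves fitness. You would then retain everything, bound the number of sites that must prefer G if editability has no benefit, and test for the substitutions this implies.

Your track, however, only reports which residues ancestors encoded. Ancestry is exactly the property being displayed, so your filter is right.

Translate each edited codon, compare the residue with each ancestral node, and remove the matches. Flag positions with poor alignment or ambiguous reconstruction, and see whether a plausible alternative tree changes their status. Name the track something literal, such as "Edited residue absent from reconstructed ancestors", and release it.

If someone later uses the data to study selection, give them the full table. Labs disagree about how readily ancient coleoid recoding sites become G, so that person should check sensitivity to species choice and to how ancestral editing is called.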